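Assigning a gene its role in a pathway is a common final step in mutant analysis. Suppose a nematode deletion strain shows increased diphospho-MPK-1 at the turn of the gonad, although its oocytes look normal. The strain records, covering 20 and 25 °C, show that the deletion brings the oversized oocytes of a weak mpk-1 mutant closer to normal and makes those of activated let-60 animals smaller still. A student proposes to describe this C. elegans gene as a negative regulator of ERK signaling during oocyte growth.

The description should be accepted. Such assignments go wrong when they rest on loop staining alone, because phosphorylation there need not reflect the output that controls oocyte size. Removing rskn-1, for instance, adds signal in the loop while aggravating weak mpk-1 and relieving activated Ras. The student's deletion has already been placed in both backgrounds, and it does the opposite in each. It compensates for too little signaling and worsens the effect of too much, exactly as loss of an inhibitor should.

What remains is ordinary reporting. Present oocyte sizes for wild type, each single mutant and both doubles, comparing animals of the same age at the same temperature. State that the gene opposes MPK-1 signaling in the control of oocyte growth, and give the staining as an accompanying observation with its region named. Normal oocytes in the single mutant are no objection, since the loss of a modest inhibitor often shows only in a sensitized background. The term negative regulator describes a genetic role and does not require the protein to act directly on MPK-1.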